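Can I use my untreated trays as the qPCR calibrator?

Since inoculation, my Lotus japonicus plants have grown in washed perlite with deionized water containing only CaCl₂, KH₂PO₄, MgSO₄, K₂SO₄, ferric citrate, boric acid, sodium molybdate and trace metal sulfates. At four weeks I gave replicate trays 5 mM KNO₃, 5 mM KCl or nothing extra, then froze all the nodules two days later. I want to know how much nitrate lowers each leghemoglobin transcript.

Yes, calibrate to the untreated trays and run an ordinary relative expression analysis.

An untreated group misleads when its routine feed includes nitrate. Even 0.5 mM, which is compatible with nodulation, can take away around half of a sensitive leghemoglobin transcript and make the treatment look weaker than it is. Nothing in your recipe supplies nitrate, so your trays already provide the right baseline. You have no need to regrow plants, add a low dose or apply a correction.

1. Extract RNA from each tray's nodules separately, treat it with DNase and reverse-transcribe equal amounts. Your single harvest date already takes care of the decline in Lb1 and Lb2 with nodule age.

2. Run a separate assay for each gene, as a shared assay would mostly report the abundant and less sensitive Lb3. To tell the nearly identical Lb1 and Lb2 apart, anchor one Lb1 primer in its 3′ untranslated region and one Lb2 primer in its 5′ untranslated region.

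3. Convert Cq values to quantities using each primer pair's measured efficiency.

4. Choose two references that hold steady across your samples, for example ubiquitin and eIF4A. Divide each target quantity by the square root of the product of their quantities.

5. Calculate fold repression as normalized untreated expression divided by normalized KNO₃ expression. Do the statistics on log values, counting trays as replicates.

6. Compare the KCl trays with the untreated ones. They should be similar, and a clear difference would suggest that added salt contributes to the response.

7. Measure a class 1 phytoglobin too. It should go up with 5 mM nitrate while the leghemoglobins go down, a pattern that wholesale RNA degradation would not explain.

Describe the result as the transcript response to two days of 5 mM nitrate, relative to nitrate-free plants. It will not by itself tell you whether leghemoglobin protein or nitrogenase activity fell.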